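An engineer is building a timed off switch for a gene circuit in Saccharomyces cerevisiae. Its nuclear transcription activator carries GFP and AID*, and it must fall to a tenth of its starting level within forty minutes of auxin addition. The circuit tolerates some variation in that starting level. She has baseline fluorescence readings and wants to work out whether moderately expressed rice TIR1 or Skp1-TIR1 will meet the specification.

If removal greatly outpaces synthesis, background-subtracted fluorescence follows F(t)/F(0) ≈ exp(−kt), where k is the removal rate. Reaching a tenth takes 2.3/k, so she needs k above about 0.06 per minute. Assembly arguments and fission yeast experience suggest that tethering Skp1 increases k, but in budding yeast it can reduce it severalfold, stretching nuclear clearance from tens of minutes to about two hours. She should therefore choose plain TIR1, accepting a baseline roughly a third lower, which the fusion would have preserved. The supporting reporter evidence is thin, so she should sample every few minutes and fit k herself.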